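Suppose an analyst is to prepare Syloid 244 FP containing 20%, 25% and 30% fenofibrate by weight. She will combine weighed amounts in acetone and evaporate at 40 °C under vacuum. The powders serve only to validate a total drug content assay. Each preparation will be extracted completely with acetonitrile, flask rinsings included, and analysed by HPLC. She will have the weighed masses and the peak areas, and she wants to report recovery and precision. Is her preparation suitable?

Recovery data come from putting a known mass of drug into a matrix, taking it out again, and comparing the detector response with that of a standard. Each result is the mass found divided by the mass added, multiplied by one hundred.

Now, you may remember that the evaporation step can matter a great deal with these two materials. At 30% loading, powder dried down cool under vacuum releases fenofibrate more slowly in an aqueous dissolution test than powder from atmospheric boiling. If our analyst were making a fast-release formulation, she would need to act on that.

But look at what happens to her samples. They are extracted completely into an organic solvent, so all the drug reaches the solution she analyses. A powder that would release slowly in water and one that would release quickly give the same answer if they contain the same mass. Release rate appears nowhere in her calculation.

Her preparation is therefore suitable. She should evaporate at 40 °C under vacuum, extract her replicates, and report mean recovery and relative standard deviation at each level.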